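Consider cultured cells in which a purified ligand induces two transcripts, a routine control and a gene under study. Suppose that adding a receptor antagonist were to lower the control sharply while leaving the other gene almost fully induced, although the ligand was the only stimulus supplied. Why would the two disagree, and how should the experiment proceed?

This split occurs in human proximal tubular cells given IL-1β, where anakinra can reduce IL-1β mRNA about tenfold and spare Fas. Fas plateaus at low ligand doses, while IL-1β mRNA keeps climbing.

To see how that could produce the split, model fractional induction as L/(L + K), where L is ligand concentration and K is the concentration giving that gene half its maximum. A competitive antagonist effectively divides L by some factor r, giving L/(L + rK). A control whose K lies well above L/r falls steeply. A gene whose K lies well below L/r barely moves. This is the probable explanation, although a route beyond the antagonist's reach has not been excluded.

Because K differs between genes, the control cannot set your dose. Measure your own gene across ligand dilutions, and choose a challenge that fully induces it and covers your experimental exposure. Try increasing, nontoxic antagonist doses against it, alongside vehicle, ligand alone and antagonist alone. Keep a dose that restores near-baseline expression, and if none does, draw no conclusion from a negative result.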